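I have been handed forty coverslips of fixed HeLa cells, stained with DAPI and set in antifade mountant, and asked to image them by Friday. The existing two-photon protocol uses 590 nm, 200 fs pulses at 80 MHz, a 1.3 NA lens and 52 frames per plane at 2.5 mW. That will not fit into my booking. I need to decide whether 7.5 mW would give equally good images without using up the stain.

Most people would first square the power ratio for signal and cube it for bleaching. That predicts 27 times faster fading and triple the dose per image, and it would make me abandon the idea. But the cube comes from other dyes and is not a safe default for DNA stains.

For fixed DAPI in conditions like mine, the bleaching exponent b lies above 1 and at most around 2, and the signal exponent s is about 1.7. My power ratio r is 3, so fading should speed up by r^b, or 3–9 times. Frame number scales as r^(−s), taking me from 52 to about 8. The dose at equal counts scales as r^(b−s), or 0.5–1.4 times, which is roughly unchanged. I will budget for the top of that range. Saturation may begin around 7 mW, and a merely fivefold signal gain could push the dose to 1.8 times.

These doses are calculated from sparse evidence, so I will check them.

1. I will use a spare coverslip in the same mountant, since DNA binding and antifade both affect the dye.
2. I will measure signal per frame, S, against power at the specimen and fit s on logarithmic axes below any flattening. Then I will return to low power. Recovered signal means saturation, and lasting loss means bleaching.
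3. I will record decays on fresh fields at 2.5, 5 and 7.5 mW, correct for laser drift and fit the rate per frame, k, using initial slopes if the decays are not exponential. The slope of log k against log power gives b.
4. I will take the fastest setting with acceptable k/S, the bleaching cost per photon. For exponential decay, N frames lose 1 − exp(−kN).
5. I will inspect count-matched images for dimming, structural damage and altered nuclear measurements.

If I change wavelength, I will repeat this and compare unnormalised decays.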